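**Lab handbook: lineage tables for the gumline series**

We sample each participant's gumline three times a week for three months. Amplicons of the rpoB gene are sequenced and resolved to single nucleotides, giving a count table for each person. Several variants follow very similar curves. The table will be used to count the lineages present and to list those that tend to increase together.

The marker here is rpoB, which bacteria normally carry once per genome. With 16S, one cell can contribute several variants, and ratio behavior cannot distinguish such copies from close companions, so correlated pairs need classification and whole-genome searches. A single-copy marker removes that ambiguity, and the standard workflow applies.

1. Remove chimeras and review the blanks, because artifacts and contaminants inflate the count.
2. Classify the variants against an rpoB reference, so that off-target products can be dropped and lineages named.
3. Count each remaining variant as its own lineage, however closely it follows another. Different alleles come from different cells, so there is no need to search for a genome containing both. Several lineages may belong to one species.
4. Calculate associations within each participant, since pooling people can turn differences between mouths into apparent correlations.
5. Compare results from counts and proportions, because depth and normalization can each make variants move together.
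6. Report consistent pairs as associated lineages. Similar curves cannot distinguish an interaction from a common habitat.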